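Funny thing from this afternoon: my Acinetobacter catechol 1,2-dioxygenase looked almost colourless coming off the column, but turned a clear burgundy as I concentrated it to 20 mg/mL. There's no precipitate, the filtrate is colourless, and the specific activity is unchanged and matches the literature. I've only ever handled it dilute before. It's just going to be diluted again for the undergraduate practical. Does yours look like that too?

I don't have a prep of my own, but burgundy is exactly how concentrated catechol 1,2-dioxygenase should look. The colour comes from charge transfer between two tyrosine ligands and the ferric iron in the active site, which gives a broad absorption band around 450 nm. It is too weak to notice in dilute fractions but obvious at 20 mg/mL.

Your colourless filtrate and unchanged specific activity fit a healthy enzyme holding on to its iron, so go ahead and dilute what you need for the practical. Show the students the concentrated tube first if you can, as it's a nice chance to see a metal cofactor by eye.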